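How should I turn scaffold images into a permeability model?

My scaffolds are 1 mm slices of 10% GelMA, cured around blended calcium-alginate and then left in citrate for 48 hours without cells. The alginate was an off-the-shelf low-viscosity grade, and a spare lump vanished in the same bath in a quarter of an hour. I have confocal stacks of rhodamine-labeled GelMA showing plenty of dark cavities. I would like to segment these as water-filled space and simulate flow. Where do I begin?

Best answer: Begin by finding out what is in those cavities. Darkness only shows that GelMA is absent, and they may still hold alginate, which would undermine a model that treats them as water.

Your spare lump could disperse freely once citrate took its calcium. Embedded chains must also get through the surrounding network, which probably holds long ones back. A low-viscosity product can be around 170 kDa and remain after two days, whereas chains near 16 kDa can escape in that time. I would rebuild the scaffolds with shortened alginate.

1. Keep 20 mg/mL sodium alginate in water stirring at 80 °C, covered, for three days. This is the essential change.
2. Dialyze against water in 3.5 kDa tubing, as 12–14 kDa tubing may lose your product. Freeze-dry it, budgeting 8–10 days for 20 g or less for a small batch.
3. Make it up to 20 mg/mL again and gel it in 13 mg/mL calcium chloride. Blend for 30 seconds, spin gently for five minutes and keep the pellet.
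4. For each gram of dry GelMA, add 16 g of wet pellet to the 10% w/v solution with LAP.
5. Cast a 1 mm layer, hold it at 5 °C for 15 minutes, and expose it to 365 nm light at 10 mW/cm² for ten minutes.
6. Soak in 55 mM sodium citrate in phosphate-buffered saline for 48 hours at 37 °C, then rinse.

Not every lab gets the same outcome, and the support is qualitative imaging of small discs. Run your own pilot with fluorescein-labeled alginate, including an unheated control, and compare the centers before and after soaking. Persistent signal calls for longer leaching and, if available, gel permeation chromatography. Stiffness cannot settle the question.

Once the signal clears, segment fresh stacks. Test interconnection separately before trusting the simulated flow.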